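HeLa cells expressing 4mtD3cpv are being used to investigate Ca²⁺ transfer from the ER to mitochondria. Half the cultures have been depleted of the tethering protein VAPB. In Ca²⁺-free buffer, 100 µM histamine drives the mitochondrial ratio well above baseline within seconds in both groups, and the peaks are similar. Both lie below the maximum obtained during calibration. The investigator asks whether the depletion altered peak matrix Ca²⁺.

**1. When can this sensor give a misleading impression that nothing changed?**

It can do so when Ca²⁺ seeps from the ER slowly, as through intracellular TRPV1. SERCA recovers much of it, leaving the matrix so close to rest that a probe with a Kd of about 0.6 µM may register nothing. The more sensitive mito-R-GECO1 is then the better choice.

**2. Does that concern apply to these recordings?**

It does not. Histamine causes rapid release through IP₃ receptors, and both groups give clear peaks within the sensor's working range. Changing to mito-R-GECO1 would sacrifice the ratio's resistance to artifacts and risk saturation, which could conceal a real difference.

**3. How should the investigator proceed?**

She should analyze the existing data in the ordinary way. For each cell, she subtracts the baseline ratio from the peak ratio, using background-corrected images. She then averages within each independent culture and estimates the group difference with a confidence interval. A narrow interval around zero supports little effect on peak matrix Ca²⁺ under this stimulus.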